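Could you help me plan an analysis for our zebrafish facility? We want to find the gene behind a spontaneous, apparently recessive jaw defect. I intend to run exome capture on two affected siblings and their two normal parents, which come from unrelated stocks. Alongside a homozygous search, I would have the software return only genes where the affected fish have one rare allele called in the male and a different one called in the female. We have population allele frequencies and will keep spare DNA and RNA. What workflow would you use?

I would hold the parents back until you have a candidate list. With your settings, one causal allele going unreported in a parent eliminates the gene, however good the offspring's calls are. My own suspicion is that single-base runs beside a variant account for some such misses, but the plan works whether or not I am right.

First, find all genes where the two affected fish have at least two heterozygous variants in common, each at a frequency under 0.01. Admit splice-region variants and genes without a described phenotype. This is the step that saves the gene.

Second, bring in the adults to trace each allele. A pair with one paternal variant and one of unassigned origin stays on the list, as does the maternal equivalent.

Third, load both adults' alignments at each unassigned site. You might well see an allele that never reached the variant file.

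Finally, Sanger-sequence promising pairs in all four fish, and use your RNA to test any predicted splice change.

For your first run, switch the parental requirement off.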